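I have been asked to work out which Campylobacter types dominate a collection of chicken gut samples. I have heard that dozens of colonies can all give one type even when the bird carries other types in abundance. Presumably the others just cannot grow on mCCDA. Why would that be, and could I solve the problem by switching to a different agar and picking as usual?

My assumption does not hold up. Harvesting a whole mCCDA plate reveals types that picks from it miss, so inability to grow is not the main explanation. The effect itself is real, even without enrichment: the only type among dozens of picks can amount to a mere fifth of direct reads.

I am on softer ground about why. Some types might grow more efficiently on agar, and I cannot exclude PCR bias contributing to the mismatch. That gives me no assurance that another medium would help, so I need a measurement that bypasses the plate.

First, I will bead-beat part of each sample, dilute the DNA 1:10 against inhibitors and amplify the porA short variable region in triplicate with a high-fidelity polymerase. Deep sequencing of this product is the essential measurement.

Second, I will plate another portion, pick the isolates I need, then collect and deep-sequence all the growth. This sweep finds more types than picks and agrees better with direct reads. Its proportions are sometimes well off, so I will use it to establish what grows.

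Third, I will discard chimeras, sequences with stop codons and variants with ten or fewer reads overall, and bring the libraries to equal depth.

Fourth, I will type 30 picks from each of about five samples and compare them with both sets of reads. Random picking misses a type at frequency p with probability (1 − p)^n, so 30 picks should overlook a type at 20% about once in a thousand tries. If abundant types vanish more often than predicted, picks are out as a measure of composition.

Finally, wherever I have nothing but identical picks, I will record one type detected among that many colonies, without calling it dominant or the bird singly colonised.

I will keep mCCDA for isolates and sweeps, and rank the types by direct reads.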